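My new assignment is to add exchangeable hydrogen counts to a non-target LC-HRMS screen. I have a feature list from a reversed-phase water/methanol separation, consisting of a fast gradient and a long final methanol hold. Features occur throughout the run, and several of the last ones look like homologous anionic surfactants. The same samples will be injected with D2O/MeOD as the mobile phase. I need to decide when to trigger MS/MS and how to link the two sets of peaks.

One retention tolerance will not serve this whole list. Most gradient peaks should barely move, but surfactants with a polar head and long apolar tail can leave the hold up to about 10 min earlier in D2O/MeOD. They turn up as sharper peaks near the gradient's end, where copied windows would miss them.

First, I will label each feature by likely structure and by gradient or hold elution. Gradient features get a starting tolerance of about ±0.4 min.

Second, and above all, every hold feature gets acquisition and matching windows running from about two minutes before the gradient ends to beyond its normal time. I will look first in the three minutes after the gradient, while keeping the later stretch for compounds that stay put.

Third, I need the masses. With n hydrogens on O, N or S, I add (n+1) × 1.00628 to the normal positive ion for [M+D]⁺, or (n−1) × 1.00628 to the normal negative ion for [M−D]⁻. I will isolate about 1 m/z, remembering that carbon-13 falls only 0.0029 Da short of one deuterium shift. An inclusion list is needed because signals roughly halve on average and weak negative ions may be lost, even though sharpened peaks can be taller.

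Fourth, I will run standards, late surfactants included, in both eluents and plot one retention against the other. Only then will I narrow the windows, treating gradient and hold separately. Support for the large shift is limited to one column type and mainly anionic surfactants, and pKa arguments can predict the wrong direction, so I need this check.

Fifth, I will accept pairs on accurate mass, corresponding fragments and homologues moving consistently, allowing for fragments picking up deuterium in the collision cell. If a late feature seems to have disappeared, I will search the earlier full scans before adding run time.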